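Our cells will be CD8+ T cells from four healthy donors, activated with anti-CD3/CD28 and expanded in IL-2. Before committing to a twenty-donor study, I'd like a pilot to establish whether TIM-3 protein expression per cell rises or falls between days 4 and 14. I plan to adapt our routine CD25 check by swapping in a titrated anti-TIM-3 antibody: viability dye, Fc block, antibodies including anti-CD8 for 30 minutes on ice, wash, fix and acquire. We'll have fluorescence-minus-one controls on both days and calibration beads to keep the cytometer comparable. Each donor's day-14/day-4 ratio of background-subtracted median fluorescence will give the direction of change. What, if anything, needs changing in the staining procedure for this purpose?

The quantity sought is TIM-3 protein per cell. If it falls between days 4 and 14, the proposed stain should give a ratio below one, and if it rises, a ratio above one. That inference holds only if nothing else is likely to move the ratio in the same way.

Instrument drift is covered by the beads. Changes in autofluorescence as the blasts shrink are covered by each day's fluorescence-minus-one control, while dead cells, Fc binding and limiting antibody are addressed by the viability dye, block and titration. Smaller cells may carry less TIM-3, but that would be a real change in the amount per cell.

What remains is which molecules the antibody can reach. Staining intact cells on ice and fixing afterwards detects only surface protein. This suits a CD25 check, where the surface receptor is the marker of interest. TIM-3, however, can also reside in secretory and endosomal compartments, and its surface level depends on delivery, internalisation and shedding. Nothing stated establishes that the surface share is the same in recently activated blasts and in cells expanded for two weeks.

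A moderate shift could reverse the answer. For illustration, a cell with 100 units of TIM-3 and 80% at the surface would read 80, while a later cell with 130 units and 50% at the surface would read 65. The stain would report a fall although the protein had risen. All four donors could agree, with beads and controls looking normal, so the pilot needs access to the internal pool.

Permeabilisation provides that access, but it can alter the epitope and increase nonspecific binding, which a fluorescence-minus-one control cannot reveal. The antibody should therefore be re-titrated under the new conditions, using TIM-3-negative cells alongside activated cells to confirm specific staining.

The procedure should be changed to measure surface and intracellular TIM-3 together. Keep the viability dye, Fc block and surface stain, then fix, permeabilise and stain again with the same anti-TIM-3 conjugate before washing and acquiring. Process the fluorescence-minus-one controls identically on both days, and calculate each donor's ratio from this combined signal.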